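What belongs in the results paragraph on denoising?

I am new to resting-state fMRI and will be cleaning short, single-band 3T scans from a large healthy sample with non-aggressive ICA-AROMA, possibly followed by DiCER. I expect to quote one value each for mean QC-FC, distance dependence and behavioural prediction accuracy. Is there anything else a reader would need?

They need the spread across reruns. ICA-AROMA lands on different components each time, so identical scans of this kind yield different values for all three outcomes, even in large samples. DiCER spreads them further. Setting a seed just replays one possible answer.

Keep preprocessing and exclusions constant, and run ICA-AROMA from about ten different random starts. Take each result independently through all remaining steps, including DiCER if you use it, connectivity and prediction. In your paragraph, state the number of runs and give each outcome's mean, minimum and maximum.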